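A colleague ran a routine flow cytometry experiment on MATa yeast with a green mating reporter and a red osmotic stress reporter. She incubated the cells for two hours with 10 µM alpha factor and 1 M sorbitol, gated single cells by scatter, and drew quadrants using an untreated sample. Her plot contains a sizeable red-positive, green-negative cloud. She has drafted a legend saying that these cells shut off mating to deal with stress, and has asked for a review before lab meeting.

Repeat the run with 0.75 M KCl as the osmolyte and a viability measurement on the doubly treated cells. In sorbitol plus this pheromone dose, something like a third of the population may be dead by two hours, whereas KCl usually costs only several percent. Dead yeast can pass a singlet gate, and their spurious red fluorescence can put them in exactly the quadrant she is interpreting. An untreated control cannot reveal this.

She should include untreated, single-stimulus and combined samples, and add a dead-cell dye read in a channel separate from both reporters. Propidium iodide is a poor choice because it overlaps the red signal. She can check the gate against separate aliquots stained with 0.01% methylene blue, counting several hundred cells each, since death rates may differ in her strain.

She should then draw quadrants on live events only and state the fraction removed. If treated reporter-free cells also produce the red cloud, it is not reporter expression. The legend should wait, because survivors can activate both pathways.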